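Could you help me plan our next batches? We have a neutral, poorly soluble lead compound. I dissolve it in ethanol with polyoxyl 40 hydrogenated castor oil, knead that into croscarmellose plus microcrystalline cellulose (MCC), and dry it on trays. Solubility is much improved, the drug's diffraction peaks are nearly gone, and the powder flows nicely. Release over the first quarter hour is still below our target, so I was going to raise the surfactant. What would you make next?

Change when the MCC goes in before you raise the surfactant. Drying a drug solution with MCC can restrain release even with solubility and diffraction results like yours. If that is happening, more surfactant may do nothing, whereas adding MCC last could give around twice the early release.

1. Dissolve the drug in as little ethanol as possible, with 0.25–0.75 parts surfactant per part of drug.
2. Knead this into about 2.5 parts croscarmellose, with no other solids.
3. Dry at 40 °C for one day, then sieve to roughly 0.3–0.85 mm.
4. Blend in dry MCC until Carr's index is near or below 20%. Calculate it as 100 × (tapped density − bulk density) / tapped density. Be prepared to use about ten parts.
5. Make two comparators: a simple dry blend, and an identical composition with MCC added before drying, sieved to the same fraction.
6. Test all three in triplicate, including a ten-minute sample. Paddles at 50 rpm in pH 4.5 buffer with 0.45% sodium lauryl sulfate are a starting point, if that suits your compound.
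7. Take the fastest route and set its surfactant level from early dissolution.

Please don't skip the comparators. With some drugs, drying onto MCC beats dry blending, and nobody knows why labs get different answers. The recipe rests on ezetimibe alone, and the order could change with surfactant-free medium, soluble fillers, less MCC or finer granules.

If the batch dried with MCC has similar solubility but releases more slowly, it may have formed a matrix. Look for aggregates by electron microscopy and for increased cellulose crystallinity, estimated as 100 × (I22.5 − I18) / I22.5 from intensities at those 2θ angles with copper radiation. Neither sign proves the cause.

Finally, expect any benefit in animals to be potentially smaller, especially for total exposure as opposed to peak concentration.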